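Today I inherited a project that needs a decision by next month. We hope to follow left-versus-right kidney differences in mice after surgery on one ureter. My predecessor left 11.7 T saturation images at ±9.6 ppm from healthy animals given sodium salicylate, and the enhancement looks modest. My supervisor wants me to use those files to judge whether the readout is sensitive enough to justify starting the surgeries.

These files cannot tell me the best achievable sensitivity, since injecting salicylate directly does not cap the salicylate signal. Aspirin is invisible at this offset, but esterases unmask it within minutes. Given as the DL-lysine salt, it can yield a quicker rise and approximately three times the kidney contrast, apparently because delivery matters more than activation. I could cancel a workable project by overlooking it, so I will test both agents first.

1. I will dissolve aspirin DL-lysine in sterile water just before use at 300 mM, about 98 mg/mL, and prepare equimolar sodium salicylate. The aspirin dose is high, roughly 240 mg/kg, so I must confirm tolerability, and do so again in operated mice.
2. Before injection, I will acquire a B0 map, unsaturated M0 images and baselines at ±9.6 ppm, with 3 seconds of 6 µT saturation and a 10-second repetition time.
3. I will inject 100 µL intravenously and alternate offsets for 60–70 minutes. Either agent should peak at 30–40 minutes, so stopping early would hide the gap between them.
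4. For each saturated image Mz, I will compute ST = 1 − Mz(+9.6 ppm)/M0, then subtract the average baseline ST.
5. I will smooth motion fluctuations with a moving average of about 20 images, narrowing it if the pilot curves show a distorted rise.
6. I will check that muscle stays near baseline. If signal identity is in doubt, tissue mass spectrometry can look for 2,5-dihydroxybenzoate, whose 8.5 ppm signal overlaps slightly.

The expected gain has little evidence behind it and applies only to healthy mouse kidneys. Any claim about mechanism would also need T1 correction and a lysine-only control. I will recommend a small surgical pilot if the change we care about, scaled to the stronger agent's peak, clearly exceeds normal left-right scatter.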